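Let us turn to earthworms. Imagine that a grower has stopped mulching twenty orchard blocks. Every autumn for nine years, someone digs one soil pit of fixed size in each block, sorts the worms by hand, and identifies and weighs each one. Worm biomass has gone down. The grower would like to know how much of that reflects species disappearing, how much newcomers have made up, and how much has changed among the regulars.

Even two pits dug on one morning would give different species lists, so we need to know what no change looks like. You might mix two years' worms and deal them out again at their original totals. But suppose every species has halved. Your shuffled second year has also halved, and you conclude that nothing happened beyond chance.

So stay inside one pit. On the computer, deal its worms at random into two roughly equal piles, A and B. Biomass of species found only in A counts as loss, biomass of those only in B counts as gain, and the remaining difference belongs to shared species. Then reverse the roles. No decline can have occurred between those piles, which makes them your zero-year point.

Now compare autumns, pile A with pile A and pile B with pile B. Why keep the piles? Smaller samples miss more species, and the sampling effort must match your baseline. Plot each component against years apart, and look for movement away from its value at zero.

Be aware that this shortcut has had little testing. Worms cluster, which can make it understate noise, so dig some paired pits and compare.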